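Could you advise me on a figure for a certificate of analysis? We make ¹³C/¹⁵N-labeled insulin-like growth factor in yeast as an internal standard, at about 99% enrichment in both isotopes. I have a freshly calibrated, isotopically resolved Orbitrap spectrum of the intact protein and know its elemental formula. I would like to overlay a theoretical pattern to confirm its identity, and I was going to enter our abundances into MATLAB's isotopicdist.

Generate the overlay with a direct centroid calculator such as emass. Near full enrichment, isotopicdist with only its abundances edited can misplace protein peaks by 15 ppm or more, making a good spectrum look wrong. The evidence for that size is limited, so test your simulator and apply no fixed correction. Take the unlabeled monoisotopic mass and add 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. A simulation at 100% should match this well within 1 ppm. Once it does, simulate your actual enrichment and draw the overlay.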